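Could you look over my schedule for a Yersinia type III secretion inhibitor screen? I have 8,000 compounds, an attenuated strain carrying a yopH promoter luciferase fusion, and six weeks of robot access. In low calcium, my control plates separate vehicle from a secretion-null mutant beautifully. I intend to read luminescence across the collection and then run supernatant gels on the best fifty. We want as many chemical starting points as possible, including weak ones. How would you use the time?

Spend the robot time measuring secretion across the entire collection. Your luciferase responds to a secretion block indirectly, and apparently only once about 70% of export is lost. Compounds that remove a third to a half may never reach your best fifty, or even your best five hundred. Your controls establish only that you can see a complete block.

In week one, titrate known inhibitors, one of them partial, and compare luminescence and a YopM–β-lactamase secretion assay with gels. That 70% figure has thin support, so this check matters.

In weeks two to four, screen the β-lactamase strain. Pregrow it in low calcium at 26 °C, dispense 25 µl per well, add compounds at about 50 µM, and incubate for two hours at 37 °C. Spin, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes. Scale between vehicle and null, allowing for density, and keep reproducible decreases whatever luciferase does.

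Use the remaining weeks to eliminate toxic compounds and β-lactamase inhibitors, run confirmation gels, and test translocation.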